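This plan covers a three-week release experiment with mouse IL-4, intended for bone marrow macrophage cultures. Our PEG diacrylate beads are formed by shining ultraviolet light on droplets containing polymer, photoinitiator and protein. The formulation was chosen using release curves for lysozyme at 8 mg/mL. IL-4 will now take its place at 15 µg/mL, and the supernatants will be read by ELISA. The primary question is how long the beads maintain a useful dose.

IL-4 will instead be added after curing. Radicals can leave almost none of a dilute cytokine detectable, probably through damage or tethering that abundant lysozyme masks. We will cure protein-free beads containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows IL-4 release, then wash for five days, sterilise and rinse. Beads will soak in five times their cast volume of 2 µg/mL IL-4 for 24 hours at 37 °C. Release will be expressed relative to measured uptake. Duration in beads is uncertain, so we will pilot mouse IL-4 itself at this dose.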